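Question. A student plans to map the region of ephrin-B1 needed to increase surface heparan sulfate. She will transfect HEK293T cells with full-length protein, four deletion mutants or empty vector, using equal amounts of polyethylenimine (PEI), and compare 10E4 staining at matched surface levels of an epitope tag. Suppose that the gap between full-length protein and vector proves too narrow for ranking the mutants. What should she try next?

Model answer. Poor surface delivery of the mutants is the usual concern, but comparing at matched tag levels deals with it.

More important, the gap is measured from a baseline that the procedure itself disturbs. Wherever a procedure removes some of the measured material, a difference between samples may reflect how well each withstands removal. Optimizing for a wider gap may then simply select for greater damage to the control.

PEI promotes internalization of heparan sulfate proteoglycans, and ephrin-B1 probably counteracts this loss. Raising the dose might thus improve her window by lowering the vector signal. She would map a region needed to withstand PEI and wrongly describe it as controlling resting heparan sulfate.

Because equal PEI does not mean equal depletion, she should next establish whether there is any increase to map. She should deliver full-length protein, vector and a control membrane protein with both Lipofectamine and PEI, and harvest them with untreated cells, avoiding trypsin. The lipid must leave vector staining at the untreated level and give similar ephrin-B1 expression. If ephrin-B1 exceeds the controls and untreated cells with both reagents, she can map using the lipid. If it only restores staining toward normal under PEI, she should describe her mutants as testing a PEI-dependent effect.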